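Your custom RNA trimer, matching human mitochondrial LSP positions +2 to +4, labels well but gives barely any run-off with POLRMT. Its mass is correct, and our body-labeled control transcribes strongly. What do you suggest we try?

I'd replace the trimer with AAA, matching +1 to +3, because our +2 to +4 design, AAG, is the likeliest problem. Its G looks like a useful anchor against slippage, but pAAG primes poorly at LSP, whereas pAAA extends efficiently and in register despite being a homopolymer. Don't shorten it to pAA, which slips or adds G prematurely to make the same dead-end pAAG. The correct mass, good labeling and strong control argue against faulty synthesis or inactive proteins.

Before reordering, check the register against the mapped start on your own template, since LSP numbering varies between sources. The transcript should begin AAAG. Ask for a 5′ hydroxyl so that you can kinase the trimer.

Meanwhile, run your body-labeled reaction alone, with unlabeled trimer, and with a mock kinase mixture. Alongside, run the labeled trimer at 50 and 500 µM ATP, with the other NTPs at 500 µM. Use a 20 to 23% denaturing gel and keep the free trimer on it.

- If body-labeled run-off stays strong and the trimer is barely extended at either ATP concentration, the polymerase is bypassing it, which fits the wrong register.
- If lowering ATP restores labeled run-off, competition is contributing. Keep ATP low and titrate the trimer from 10 to 100 µM as a stopgap, since pAAG may still understate yield.
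- If the trimer gains only a few nucleotides, it is priming but failing to escape the promoter, which also calls for the redesign.
- If the mock mixture or unlabeled trimer suppresses the control, suspect carryover and clean up the trimer. Use gel purification, since ordinary spin columns and ethanol precipitation lose much of an RNA this short.

Start the new trimer at 10 µM with 500 µM each NTP, sampling at 5, 15 and 30 minutes at 32 °C. Heat-inactivate the kinase first so that it cannot label other species. To confirm the register, check that GTP alone adds one base and ATP alone gives no slippage ladder. Expect most primer to remain unused even in a good reaction, since it is in large excess over template.

If that also fails, body labeling will still give you molar yields from the nucleotide's specific activity and its number of occurrences in the transcript.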